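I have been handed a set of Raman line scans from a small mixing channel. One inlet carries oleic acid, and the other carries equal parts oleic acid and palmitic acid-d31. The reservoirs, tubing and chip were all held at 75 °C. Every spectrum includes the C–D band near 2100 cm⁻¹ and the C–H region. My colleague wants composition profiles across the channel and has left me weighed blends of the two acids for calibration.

My first question is whether these blends can represent the sample. I know they fail for droplets in palmitate-loaded cells, where ordered chains give a narrow band at low wavenumber. Dried spots of the two acids can also be patchy at room temperature. For that job I would want DPPC-d62 mixed with DOPC.

But this channel was at 75 °C, and palmitic acid melts at about 63 °C. Both streams were liquid, with no ordered material to match. The blends also contain exactly the compounds in the channel, so I can use them as intended.

I will melt and stir each one, then record it at 75 °C in the same kind of chip. The series needs to run from pure oleic acid to the equal mixture, and a few positions per blend will tell me whether it is uniform. After subtracting the chip background and baseline, I will calibrate the C–D to C–H area ratio against composition and convert every scan point. Finally, I will check that the unmixed streams return their known inlet compositions.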